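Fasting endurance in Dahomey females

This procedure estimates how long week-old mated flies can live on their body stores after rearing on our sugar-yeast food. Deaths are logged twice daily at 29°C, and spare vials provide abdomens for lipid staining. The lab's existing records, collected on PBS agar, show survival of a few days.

1. Switch to the holidic mineral base, since PBS can shorten survival before stores run out.
2. Supply buffer and minerals in 2% autoclaved agar at 60°C. Each litre takes 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃, followed individually by 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Confirm these against the original formula.
3. Schedule up to ten days to capture late deaths and lipid changes.
4. Retain PBS controls, as the evidence remains limited.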